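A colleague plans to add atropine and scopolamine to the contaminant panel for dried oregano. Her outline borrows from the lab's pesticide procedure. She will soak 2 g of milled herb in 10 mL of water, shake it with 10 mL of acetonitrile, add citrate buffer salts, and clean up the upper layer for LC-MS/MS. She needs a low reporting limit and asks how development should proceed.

The soak is the step I would change. In dried herbal tea spiked with tropane alkaloids, citrate-buffered extraction with equal volumes of water and acetonitrile yields smaller peaks than acetonitrile alone, even after half an hour of shaking. Oregano may behave differently, so treat this as a risk to your reporting limit and check it first.

Prepare blank oregano with and without water, holding acetonitrile volume, salts and shaking constant. Under each condition, spike some portions before extraction and others in the finished extract. Divide the raw peak area of the early spikes by that of the late spikes. If water lowers this ratio, it adds loss during preparation. If water shrinks the late spikes' peaks, it adds ion suppression. If it does neither, it costs no spike signal in oregano.

Run naturally contaminated oregano both ways too, since added standard cannot reveal how well alkaloids leave plant fragments. Make acetonitrile alone your provisional extraction, and restore the soak only if these comparisons support it.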